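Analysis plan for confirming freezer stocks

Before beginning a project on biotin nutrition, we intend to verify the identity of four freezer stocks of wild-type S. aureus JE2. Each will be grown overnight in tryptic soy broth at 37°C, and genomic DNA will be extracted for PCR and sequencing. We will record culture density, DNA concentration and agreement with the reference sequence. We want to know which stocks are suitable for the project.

Cultures will be grown at 37°C as proposed. Incubation temperature needs more thought when the outcome is a growth benefit from biotin. In biotin-depleted Tris minimal succinate medium, JE2 responds to 4 nM biotin with a doubling time about a third shorter at 30°C, while no advantage is detectable at 37°C. That result is not uniform among labs, so the later nutrition work will check it with and without biotin at both temperatures.

The present cultures serve only to provide DNA. No growth rates are being compared, and rich broth at the optimum supplies plenty of cells by morning.

We will streak each stock, inoculate broth from a single colony and shake it overnight. Cells will be pelleted, lysed with lysostaphin and processed with the usual extraction kit. Culture density will be used only to keep the input within the kit's capacity. DNA will be quantified, amplified alongside a no-template control and sequenced. Stocks whose sequences match the JE2 reference will be accepted for the project.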